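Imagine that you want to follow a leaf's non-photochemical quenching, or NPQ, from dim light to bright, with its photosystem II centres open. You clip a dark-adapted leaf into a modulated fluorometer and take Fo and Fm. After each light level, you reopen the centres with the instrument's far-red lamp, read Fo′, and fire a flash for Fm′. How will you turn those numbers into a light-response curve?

A curve plotted straight away could sit too low, with the worst proportional error where quenching is slight. The instrument's far-red lamp can lift the measuring beam a little, and more beam gives more fluorescence. Suppose Fo is 108 and the true Fo′ is 100. A 2% lift makes that 102, and about a quarter of your NPQ vanishes.

So begin with things that cannot respond biologically: an inert fluorescent standard and a non-fluorescent blank. Keep your leaf settings and switch far-red back and forth. If either signal shifts, can arithmetic rescue you? My best guess is yes, by taking off the blank offset and dividing far-red readings by the on/off ratio left in the standard. Make sure the shift also disappears on a standard of another brightness. Then compute (Fo/Fo′ − 1) × Fm/Fo.

In wild-type Arabidopsis, that still falls about a third short of the closed-centre value, Fm/Fm′ − 1. Why? I would guess at extra quenching by triplet states in closed centres, although rates that do not simply add could also explain it. Plot both curves, and do not force them together.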